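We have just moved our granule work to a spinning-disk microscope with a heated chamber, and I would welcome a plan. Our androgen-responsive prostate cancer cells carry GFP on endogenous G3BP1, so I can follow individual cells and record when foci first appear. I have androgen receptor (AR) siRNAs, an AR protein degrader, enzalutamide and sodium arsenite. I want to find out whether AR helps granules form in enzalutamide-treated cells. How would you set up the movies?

The natural first move is to add 500 µM arsenite and start recording, but both groups would probably look alike however fast you imaged. AR's effect is lost above roughly 100 µM, likely because severe stress overwhelms a helper's contribution. Enzalutamide primes cells to respond to about 20 µM, which does not induce granules unaided, so build your movies around that combination.

1. Transfect with control or AR siRNA and confirm depletion. Check that G3BP1, CAPRIN1, YB-1 and YTHDF3 levels hold steady.
2. Incubate both groups for 24 hours in 10 µM enzalutamide or vehicle.
3. Film control-siRNA cells from both pretreatments for 60 minutes at 0, 10, 20, 50 and 100 µM arsenite. Adopt the lowest concentration that gives obvious foci with enzalutamide and only background with vehicle. Avoid the midpoint of the vehicle curve, which is too strong for primed cells.
4. Make sure that illumination, enzalutamide and your chosen arsenite dose each leave cells at background separately. If arsenite alone produces foci, reduce it.
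5. Record knockdown and control wells side by side under the combination, every few minutes for at least 75 minutes. Extend the run if your controls are slow.
6. Plot onset times and the granule-positive fraction. Look for a knockdown deficit at 30 to 60 minutes that fades by about 75. The final frame alone would miss it. Describe such a result as slower assembly, since the cells still get there.
7. Reserve one high-dose well per group to show that both can make granules.
8. Repeat with the degrader, verifying that the protein disappears while its mRNA remains. The siRNA removes both, so a delay with siRNA but none with the degrader points toward the transcript.

These doses and times derive from a single line and siRNA. Trust your own calibration in the tagged cells, and reproduce any lag with an unrelated AR siRNA.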